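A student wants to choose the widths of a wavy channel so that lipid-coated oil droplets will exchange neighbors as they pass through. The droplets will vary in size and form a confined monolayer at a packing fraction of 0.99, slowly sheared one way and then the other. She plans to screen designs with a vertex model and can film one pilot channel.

**Why might default settings mislead her?** The classical junction-touching cutoff misses yield elongations, and hence the required squeeze. Exchanges apparently come earlier, on evidence limited to unquantified images and indirect fitting.

**What should she fit?** She should measure the pilot elongation where shape change absorbs half the shear, then match it by adjusting α in ℓ = α√((1−φ)/ρ), with packing fraction φ and number density ρ. Expect about 4 instead of 2, extrapolating from runs with ℓ√ρ below 0.3.

**Does that prove early collapse?** No, that takes faster imaging. She should size the channel using α purely as a calibration.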